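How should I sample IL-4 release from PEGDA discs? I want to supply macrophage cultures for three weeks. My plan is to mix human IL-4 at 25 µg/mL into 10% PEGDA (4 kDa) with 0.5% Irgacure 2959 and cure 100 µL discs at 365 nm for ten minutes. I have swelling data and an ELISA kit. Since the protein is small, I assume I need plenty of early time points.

Change the loading before choosing time points, because you may detect only a percent or two of that IL-4. Initiator radicals probably damage or tether a limited amount of protein, and at your concentration that is nearly everything.

Cure the discs without cytokine, excluding oxygen and adding 5% 3-sulfopropyl acrylate potassium salt (SPAK). Its negative charge holds positively charged IL-4, extending useful release from days to weeks. Wash each disc in 5 mL PBS at 37 °C for five days, sterilise it and rinse three times. Then soak it in 500 µL of 2 µg/mL IL-4 for 24 hours at 37 °C.

Uptake is the mass offered minus that left in the soak and any rinses, corrected for losses in a gel-free tube. Move each disc into 2 mL serum-containing medium and replace it all at 2, 4 and 6 hours, daily until day five, then every two to five days. Sum concentration times volume and divide by uptake to get fractional release. Support is only in vitro, so check late samples against fresh IL-4 on your macrophages.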